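Blocking N-type calcium channels can make more calcium enter a dendrite. According to my reading, these channels activate potassium channels that end the voltage spike. Block them, and the spike widens, admitting calcium by other routes. Simple subtraction gives their contribution the wrong sign.

Clodronate liposomes mislead differently. Put into a mouse's abdominal cavity to remove resident macrophages, they travel on and remove most of those in the liver, whose work may then be credited to the cavity cells. What connects the cases is that the intervention disturbs a second process feeding the result.

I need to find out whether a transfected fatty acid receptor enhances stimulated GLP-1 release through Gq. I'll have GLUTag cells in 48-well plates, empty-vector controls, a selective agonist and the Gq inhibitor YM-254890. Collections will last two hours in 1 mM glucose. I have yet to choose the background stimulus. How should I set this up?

Whatever I choose will share both the readout and the inhibitor with my receptor. If the drug alters it, that change will be mixed into my estimate. So the background response is my equivalent of the spike or the liver, with the advantage that I get to pick it.

Forskolin/IBMX looks safe because it raises cAMP directly. Yet YM suppresses the secretion it evokes in these cells, even at 100 nM, for no established reason. I couldn't have worked that out from a pathway diagram, and it could make my receptor look Gq-dependent when it isn't.

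I'll begin with the phorbol ester PMA at 300 nM, since YM spares that response. I'll pretreat for 15–30 minutes with the lowest YM dose that nearly abolishes agonist-evoked calcium. Both cell groups will get basal, PMA and PMA-plus-agonist conditions, with and without YM. After confirming that PMA alone is unaffected and the boost is visible, I'll compare the percentage boost under vehicle with that under YM.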